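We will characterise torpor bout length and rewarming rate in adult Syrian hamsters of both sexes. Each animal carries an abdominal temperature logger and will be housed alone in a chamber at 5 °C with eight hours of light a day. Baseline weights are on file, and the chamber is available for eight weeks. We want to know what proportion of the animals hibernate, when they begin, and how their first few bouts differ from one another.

Onset will be induced by reducing food after cold acclimation. Well-fed Syrian hamsters take about three months to hibernate in these conditions, so our booking could end with few bouts recorded. Food shortage is a strong trigger and shortens the wait to about one month.

1. We will confirm that our approval covers food restriction in the cold, since failure to arouse can be fatal. Weight-loss and bout-length limits for rewarming and refeeding will be agreed beforehand.
2. Days 0–20 will provide cold, short days and normal feeding. This period will not be shortened, because poorly acclimated animals may enter torpor without continuing to cycle. Water will always be available.
3. We will aim for 115–135 g on day 21, controlling weight where needed with about 8–10 g of food daily, adjusted individually. Animals above 140 g often hibernate poorly.
4. We will clear hoards, preserving nests, and give 10 g of food on day 21, 5 g on day 22 and 3 g daily thereafter. Onset is expected around day 31 in both sexes.
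5. The food type is unsettled, and 3 g supplies about 11 kcal as chow or 17 kcal as sunflower kernels. We will pilot one, judging weight loss, onset and successful arousals. This will also check the timings, which come from a single laboratory.
6. Core temperature will be logged at least every 90 minutes. Torpid animals will have their breathing watched for five minutes daily, with immediate veterinary help if none is detectable.
7. Entry and sustained cycling will be reported as separate proportions of all animals started, alongside starting weights and onset days. Only deep torpor ending in spontaneous rewarming will count as a successful cycle.

Bout lengths and rewarming rates will be compared within animals and described as those of early, food-restricted hibernation.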